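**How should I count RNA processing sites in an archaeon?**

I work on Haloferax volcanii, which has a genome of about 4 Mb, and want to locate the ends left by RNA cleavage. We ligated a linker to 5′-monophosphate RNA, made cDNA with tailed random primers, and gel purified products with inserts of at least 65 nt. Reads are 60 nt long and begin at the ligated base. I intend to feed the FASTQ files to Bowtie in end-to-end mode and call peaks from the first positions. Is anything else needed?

Yes, find out how long your inserts really are. A 65-nt gel cutoff can still leave on the order of half the reads running into the 3′ adapter. Why short molecules get through is uncertain, but you can easily check whether yours did. Bowtie would reject most such reads, so a cleavage site that leaves a short fragment could vanish from your peaks.

1. Scan the FASTQ for the adapter contributed by your primer tail and make a histogram of its position. Supply the sequence yourself, because stock quality tools may not know it. If hits are rare and almost every read maps whole, your plan is fine.

2. Strip the adapter, with all 5′ clipping turned off. Save the resulting lengths and map every read end-to-end, whether shortened or not.

3. Loop over the unmapped reads, requiring a perfect match and deleting the last base each time. A read leaves the loop at its first match. That length is an insert length only if adapter comes immediately afterward, since a bad base call or mispriming could also be responsible.

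4. End the loop at around 14 to 16 nt. Random hits average 2G/4^k for genome size G and prefix length k, which for you is about 30 at 9 nt and 0.03 at 14 nt. Your genome is GC-rich, so refine the limit with shuffled reads. Flag anything below it as uncertain.

5. Pile up 5′ positions on each strand, assigning 1/n per location to reads with n equally good hits. Make a unique-only version too.

6. Call peaks separately for full-length reads, adapter-verified short inserts and the remaining rescued reads. The classes can point to different loci, and merging them hides that. Remember that random priming can make an insert shorter than its RNA.

7. Compare the number of reads gained with the number that had adapter and enough sequence to map. They should be similar, and recovered ends should stack at known sites, such as mature rRNA 5′ ends.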